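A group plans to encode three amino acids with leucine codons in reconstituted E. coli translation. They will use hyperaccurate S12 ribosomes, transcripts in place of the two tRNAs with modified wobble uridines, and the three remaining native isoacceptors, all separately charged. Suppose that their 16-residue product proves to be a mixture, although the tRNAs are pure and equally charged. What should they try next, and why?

Model answer. The design lets candidates prepared in different ways compete for places that each admit one winner. An advantage unrelated to correctness can then decide the outcome. In proteomics, wrong sequences predicted from a spectrum can outscore the true peptide because they were fitted to that spectrum. The cure is to change the candidate list and search again.

Here the favoured candidates are the native tRNAs, whose modifications probably improve their interactions with EF-Tu and the ribosome. They hold their own codons and also encroach on those of the transcripts. Hyperaccurate ribosomes give partial protection, rejecting third-position G:A but accepting C:A (anticodon base first). The likely errors are therefore native-borne residues at A-ending codons, which could be mistaken for evidence of defective transcripts.

The group should replace the remaining natives with transcripts, because a balanced set divides codons more cleanly than this hybrid. They should retain the S12 ribosomes, since even transcripts can steal codons on ordinary ones. Next they should charge each tRNA with a distinct leucine isotopologue and translate one reporter per codon, at 5 µM per tRNA for 30 minutes at 37 °C, omitting free leucine and its synthetase. Each codon goes to its dominant reader, and the assignments are checked by product mass on a combined template.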